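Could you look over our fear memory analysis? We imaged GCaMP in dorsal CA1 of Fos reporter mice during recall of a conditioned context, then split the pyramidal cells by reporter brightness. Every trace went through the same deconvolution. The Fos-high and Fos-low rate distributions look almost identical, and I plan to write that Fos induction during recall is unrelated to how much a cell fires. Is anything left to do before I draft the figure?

Hold that sentence, because your matching rates suggest that Fos-high cells fire more, or in a different pattern. In slices, Fos-induced CA1 pyramidal cells produce smaller calcium transients per action potential, despite similar kinetics and intrinsic electrophysiology. Shared deconvolution settings therefore probably undercount their spikes.

I would patch neighbouring induced and non-induced cells in current clamp, with GCaMP expressed as in your recall experiment. Image while triggering known spike counts, including bursts. Divide the integrated ΔF/F per spike in Fos-high cells by that in Fos-low cells to get g. If responses are roughly linear, divide your high-to-low ratio of integrated ΔF/F per second by g to estimate the firing ratio, propagating uncertainty across mice. Also deconvolve the calibration traces at in vivo noise levels to see what fraction of spikes each group loses.

The slice evidence is limited and offers no factor you can borrow. Until you have your own, write: "Inferred rates during recall were similar, but Fos-high cells may fire more, since induced cells give smaller spike-evoked transients ex vivo."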